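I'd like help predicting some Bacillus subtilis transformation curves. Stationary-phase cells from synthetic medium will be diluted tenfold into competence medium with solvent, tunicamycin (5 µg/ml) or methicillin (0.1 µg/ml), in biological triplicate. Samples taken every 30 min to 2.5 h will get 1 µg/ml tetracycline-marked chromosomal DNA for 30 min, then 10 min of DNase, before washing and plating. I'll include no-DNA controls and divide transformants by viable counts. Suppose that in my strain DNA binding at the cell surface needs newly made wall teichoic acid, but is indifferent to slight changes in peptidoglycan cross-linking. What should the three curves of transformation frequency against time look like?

The tunicamycin dose is the detail to weigh, because the drug has two targets. It blocks TagO, the first enzyme of wall teichoic acid synthesis, and at higher concentrations it also blocks MraY in peptidoglycan synthesis. TagO is much the more sensitive, so 5 µg/ml should mainly cut off new teichoic acid. For wall damage to mislead you, it would have to kill competent cells preferentially on a large scale, which is unlikely at this dose over 2.5 h. Dividing by viable counts takes care of modest differences in growth.

The solvent curve should start low, climb steeply as competence develops, peak at roughly 90 to 120 min, and then level off or decline. The exact timing and height will depend on your strain.

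The methicillin curve should nearly overlie it. At 0.1 µg/ml, methicillin should only slightly reduce cross-linking, to which DNA binding in your strain is indifferent.

The tunicamycin curve should start near the other two but stay low, with at most a shallow rise. The drug is present from the dilution onwards, so cells developing competence cannot make the new teichoic acid they need, and their old polymer will not substitute. DNA that fails to bind is not taken up and is destroyed by the DNase. The gap should be widest around the control peak, plausibly tenfold or more as a rough estimate. The no-DNA plates should be essentially blank throughout.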